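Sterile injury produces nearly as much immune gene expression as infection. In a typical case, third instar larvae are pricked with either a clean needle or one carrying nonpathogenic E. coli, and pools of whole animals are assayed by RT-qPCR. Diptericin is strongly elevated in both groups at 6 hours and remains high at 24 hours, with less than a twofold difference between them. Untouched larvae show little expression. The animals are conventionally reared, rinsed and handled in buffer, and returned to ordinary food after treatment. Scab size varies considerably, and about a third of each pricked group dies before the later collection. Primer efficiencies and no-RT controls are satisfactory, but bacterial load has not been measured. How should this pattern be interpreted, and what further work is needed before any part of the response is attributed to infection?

The data show a response to pricking, but do not yet establish an effect of the added E. coli. Most likely, the clean wound is not sterile, because bacteria from the cuticle, buffer, food or a punctured gut enter both groups. Injury alone can induce Diptericin, but usually more weakly and briefly, so high expression at 24 hours suggests continued microbial exposure.

Excessive injury probably contributes, given the variable scabs and mortality, which also makes the late samples a selected set of survivors. The other possibility is that the needle delivers too few E. coli to add much.

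Measure bacterial load first. Surface sterilize, homogenize and plate about ten individual larvae per group at 0, 6 and 24 hours, including untouched animals. Use marked E. coli and selective plates to count the inoculum, with LB and MRS plates for other bacteria. Counts rising above untouched levels after clean pricking suggest contamination, although plating hemolymph is more decisive because it avoids gut residents. Few marked colonies at time zero indicate poor delivery, in which case dip the needle in a dense pellet, around OD600 100 to 200.

Then make shallow wounds with a fine needle, aiming for about 90% survival. Early third instars pricked in buffer often expel gut and fat body, so prick under mineral oil and hold all groups in oil on ice for ten minutes. Coat the infected group with bacteria before the oil, and pilot dose and survival, since the gain is uncertain. At the outset, rinse larvae in 70% ethanol and then sterile water, and let them recover on fresh sterile food. Reserve a new needle for controls, since ethanol does not reliably remove peptidoglycan. If the background stays high, compare germ-free larvae. Losing the response implicates microbes, while persistence points to injury itself.

Repeat with handled, wounded and infected groups in at least four independent collections, adding a 3 hour point and recording deaths. Assay some individuals, because one heavily infected larva can dominate a pool. Attribute to infection only a reproducible excess over matched wounded controls, tested on delta Ct values, with confirmed delivery and comparable survival. If pricking remains too variable, microinject a defined dose against a buffer control.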